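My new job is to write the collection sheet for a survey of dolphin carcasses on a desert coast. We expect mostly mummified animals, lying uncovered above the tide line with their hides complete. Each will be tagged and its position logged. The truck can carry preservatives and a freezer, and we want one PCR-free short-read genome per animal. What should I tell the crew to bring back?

Sampling one animal twice is the familiar hazard of these surveys, but the tags will prevent it. I keep returning instead to the fact that the handiest part of each specimen is also the part that has faced the weather. A covering can look sound and still be full of broken molecules, while protecting whatever lies underneath. Measuring how much comes out of it won't expose the damage, because the fragments all count towards the total.

For us, that covering is the hide, and sunlight is probably what harms it. If I ask only for skin, I can expect reassuring concentrations and purity, yet I may get DNA too short for our libraries while better material stays in the desert.

Frozen muscle from mummified dolphins can give more intact DNA than skin. It can also outperform muscle in room-temperature ethanol, which I couldn't have deduced from shelter alone. So the sheet will say to cut deep into the back, below and behind the dorsal fin, bag the muscle without ethanol and freeze it at −20 °C. Some extracts may contain almost nothing, so I'll request enough for several extractions, which ought to compensate. Skin will go into 96% ethanol as a second option.

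Results elsewhere are mixed, so I'll compare paired extracts by electrophoresis. If muscle gives longer fragments, and shallow sequencing confirms that the DNA is largely dolphin, I'll build the libraries from muscle.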